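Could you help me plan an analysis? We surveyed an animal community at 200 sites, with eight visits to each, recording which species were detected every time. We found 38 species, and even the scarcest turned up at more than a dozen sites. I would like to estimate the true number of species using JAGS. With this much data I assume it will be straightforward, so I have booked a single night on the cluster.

What stands out is that even your scarcest species was widely recorded. You probably missed almost none, and that is when richness converges worst in a data-augmented occupancy model in JAGS with a Beta(0.001, 1) inclusion prior. The inclusion indicators can switch so rarely that R-hat passes 1.5 or becomes infinite. Sparse surveys usually escape this, although their estimates are wide and often inflated.

Keep that prior, which restrains extreme estimates, and put normals with SD 2.25 on the logit-scale community means. From a pilot, average [1 − ψ(1 − (1 − p)^8)]^200 over community occupancy ψ and detection p to confirm that the missed fraction is tiny.

Then launch chains with none, half and all of the added species included. Plot richness for each, remembering that a flat line at 38 does not demonstrate precision. Assess the hyperparameters on their own, as they may be fine. Extra cluster nights may not free the chains, so disclose any sticking with your estimate. If the total proves dispensable, just model your 38 species.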